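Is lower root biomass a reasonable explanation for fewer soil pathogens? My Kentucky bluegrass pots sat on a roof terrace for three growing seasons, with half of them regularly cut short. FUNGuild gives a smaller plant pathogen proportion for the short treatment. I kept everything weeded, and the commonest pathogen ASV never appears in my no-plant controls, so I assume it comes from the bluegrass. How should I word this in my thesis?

Best answer: What is that ASV, and what is it known to infect? FUNGuild's category covers parasites of mosses too, and terrace pots can grow plenty of moss however carefully you pull weeds. Your controls cannot answer this, because adding grass also changes the shade, dampness and other residents of a pot.

Take the ASV's mean proportion in uncut pots, subtract its mean in cut pots, and divide by the corresponding difference for all pathogens. Do likewise for the others. Double-check the taxonomy of the largest contributors and search the literature for their hosts. Now run your abundance and diversity tests again, dropping the top ASV and anything specialised on other plants, and put both versions in the thesis.

If a moss specialist was carrying the result, write that this fungus declined with cutting and that altered pressure on bluegrass was not demonstrated. If the responders are real bluegrass pathogens, keep them, and your root idea deserves a test.

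There isn't much evidence on the moss route yet, so see whether the ASV follows moss cover and sequence moss and grass separately.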